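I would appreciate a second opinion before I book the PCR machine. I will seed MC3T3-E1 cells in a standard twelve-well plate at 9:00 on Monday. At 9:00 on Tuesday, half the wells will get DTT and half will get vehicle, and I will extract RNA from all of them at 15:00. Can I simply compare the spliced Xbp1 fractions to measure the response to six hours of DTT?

Keep your Monday seeding and make the direct comparison you propose. The interval to check in this cell line is the one between plating and treatment, and yours is a full day.

Trouble arises when MC3T3-E1 cells are seeded and assayed on the same day. As they reattach and spread, passaging alone produces substantial Xbp1 splicing, with trypsin or without it. It is highest around 6 hours after plating and back at baseline by 24 hours. During that period, vehicle wells look stressed and there is less room to see induction.

Your six hours are counted from the addition of DTT. The cells will have been on the plate for 24 hours at dosing and 30 hours at harvest, so splicing from passaging will have subsided before treatment begins. Both groups also share a surface and a plating time.

Harvest the wells together at 15:00 on Tuesday, calculate spliced Xbp1 over total Xbp1 for each, and report DTT against vehicle. Book the machine and run it as planned.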